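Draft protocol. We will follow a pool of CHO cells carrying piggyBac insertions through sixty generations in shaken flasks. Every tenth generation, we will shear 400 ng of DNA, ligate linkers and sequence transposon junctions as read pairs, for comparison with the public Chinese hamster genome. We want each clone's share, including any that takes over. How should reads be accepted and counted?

Comments. Whatever acceptance rule you choose will judge each clone's reads almost as one, since they share a flank. A rule modelled on typical cases can remove an unusual class entirely. In drug-site mapping, for instance, demanding that excess drug block labelling by a light-activated analogue can reject real sites of weak, greasy drugs, possibly because the analogue binds more tightly.

Here the unusual class would be clones whose flanks differ from the hamster reference. Losing one would inflate the rest and could conceal a takeover. With integrated vectors in a cell line, a 95% whole-read BLAT identity cutoff can erase even the dominant site, probably through such differences. Separately, counting shear lengths understates large clones, even after statistical correction. Both remain suspicions for your pool until checked.

1. Put a unique molecular identifier (UMI) in the linker, and calculate shares from distinct UMIs.
2. Align with BWA-MEM without a whole-read identity cutoff. Require good mapping quality, three exact genomic bases at the junction and 60 aligned bases.
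3. Sequence clones of known copy number, and confirm that every insertion appears.
4. Dilute a single-copy clone into pooled DNA, including 50% and 75%, and fix the settings that best recover those shares.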